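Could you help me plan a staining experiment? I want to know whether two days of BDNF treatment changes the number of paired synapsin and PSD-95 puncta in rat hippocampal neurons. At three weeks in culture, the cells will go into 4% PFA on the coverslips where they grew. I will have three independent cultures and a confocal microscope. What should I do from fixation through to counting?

The standard approach is to fix with PFA and count neighboring presynaptic and postsynaptic puncta. Its weakness appears with isolated synaptosomes in suspension, where unrelated particles can stick together and pass for a synapse. They do so even without fixative, and formaldehyde visibly adds clumps to crude mouse preparations, although that effect has no number attached to it.

Your neurons will be fixed where they grew. Their terminals belong to attached cells and are never suspended or pelleted, so this weakness does not affect you. You have no need for a different crosslinker, a capture surface or a dye-mixing control.

1. Assign coverslips from every culture to both BDNF and vehicle, and code them so that you can work blind.
2. Remove the medium and fix in 4% PFA in PBS for 10 to 15 minutes at room temperature. Wash three times in PBS without letting the cells dry.
3. Permeabilize with 0.1% Triton X-100 for 10 minutes, then block in 5% normal serum for an hour.
4. Incubate overnight at 4°C with validated antibodies to synapsin, PSD-95 and the dendritic marker MAP2, each from a different host species.
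5. Wash, apply cross-adsorbed secondary antibodies for an hour, wash again and mount. Include single-stain and secondary-only controls to reveal bleed-through and background.
6. Choose dendrites in the MAP2 channel, at comparable distances from the cell body. Acquire stacks with constant settings and no saturation.
7. Set the intensity thresholds and pairing distance before decoding the samples. Count pairs per unit of dendrite length, and shift one channel to estimate chance overlap.
8. Average within each culture and condition, then compare treatments with culture as the replicate.

Go ahead with your PFA fixation as planned.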